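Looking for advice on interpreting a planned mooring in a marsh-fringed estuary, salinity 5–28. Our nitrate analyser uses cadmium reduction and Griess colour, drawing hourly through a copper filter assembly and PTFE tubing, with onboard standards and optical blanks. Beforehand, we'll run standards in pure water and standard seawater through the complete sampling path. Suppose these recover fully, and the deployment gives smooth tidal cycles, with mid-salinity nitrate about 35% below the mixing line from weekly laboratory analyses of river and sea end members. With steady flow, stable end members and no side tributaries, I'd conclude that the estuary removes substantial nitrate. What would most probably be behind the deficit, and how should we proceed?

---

Could mixing alone produce the deficit? Steady flow, stable end members and no tributaries make that unlikely. Could the marsh remove 35%? Yes, given enough residence time. But the line comes from the laboratory, and the points below it come from the mooring. Any low reading by the analyser would look like removal.

Do the checks exclude that? Full recovery in pure water and seawater argues against a simple salt effect or loss to the tubing. Optical blanks handle colour and turbidity. Onboard standards track reagent decay and lasting damage to the cadmium. None of them tests nitrate recovery in marsh water.

What does that water add? It carries abundant dissolved organic matter, which binds metals and can interfere at the cadmium surface. It also sits against copper between hourly draws. Organic ligands could carry extra copper to the reductor and alter its yield, while trapped sediment could consume nitrate in the filter. Clean standards through a fresh assembly would miss both effects. Conversion to nitrite alone wouldn't explain a loss, since the method counts nitrite too.

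Don't smooth tidal cycles reassure me? Only about precision. A proportional loss would leave them just as smooth.

My leading suspect is therefore low recovery in organic-rich water passing through the copper and cadmium path. I only moderately favour this over true removal, and I'm less sure of the chemistry. Before deployment, I'd run real mid-salinity water, spiked and unspiked, with and without the copper assembly, keeping the hourly pause. During deployment, I'd collect bottles beside the intake for the laboratory that measures the end members. If those fall on the mixing line, the deficit is instrumental. If they also sit 35% low, I'd accept substantial removal.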